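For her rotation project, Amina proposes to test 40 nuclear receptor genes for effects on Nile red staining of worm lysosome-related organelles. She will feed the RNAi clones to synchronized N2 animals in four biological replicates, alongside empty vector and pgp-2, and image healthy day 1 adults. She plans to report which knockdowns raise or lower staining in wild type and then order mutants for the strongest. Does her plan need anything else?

The plan is sound. Direction becomes a concern when hits are found in the RNAi-enhanced strain eri-1 and then used to describe normal worms, because some Nile red effects reverse between the two. Amina will measure in N2 from the start, so her results already come from the strain she wants to describe, and adding a second strain is unnecessary. She should calculate each clone's fold change from empty vector, report the reproducible increases and decreases as measured, and go ahead with ordering the mutants.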